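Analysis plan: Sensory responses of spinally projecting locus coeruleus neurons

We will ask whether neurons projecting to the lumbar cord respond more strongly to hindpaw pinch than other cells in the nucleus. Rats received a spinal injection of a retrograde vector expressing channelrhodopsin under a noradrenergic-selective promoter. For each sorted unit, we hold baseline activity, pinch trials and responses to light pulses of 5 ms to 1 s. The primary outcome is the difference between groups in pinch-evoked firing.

Group membership will be decided by the 1 s pulses. A unit will enter the tagged group if its spike count consistently exceeds that of the preceding second (paired permutation test, p < 0.01) and its evoked and spontaneous waveforms agree. Latency and jitter will be descriptive only.

Requiring locking to brief pulses would remove roughly a third to a half of light-excited cells, mainly those with small photocurrents. Placing them among the comparison cells could blur a real difference, while omitting them would shrink the sample and favour strong expression. Indirect excitation is unlikely, because activating noradrenergic neurons appears to inhibit untransduced cells nearby.

Adequately illuminated units that are unaffected or inhibited will form the untagged group, which may contain unlabelled spinal projection neurons. We will then compare baseline-subtracted pinch responses, accounting for clustering within animals.

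Support for this classification is limited and inconsistent across laboratories. We will therefore verify that expression is confined to dopamine β-hydroxylase-positive cells and check slow responders by antidromic collision in additional recordings.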